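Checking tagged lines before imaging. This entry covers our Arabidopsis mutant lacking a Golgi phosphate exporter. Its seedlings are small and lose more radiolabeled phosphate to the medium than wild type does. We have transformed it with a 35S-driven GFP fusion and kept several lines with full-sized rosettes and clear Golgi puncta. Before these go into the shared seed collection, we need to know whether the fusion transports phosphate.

Most people would assay the brightest line and expect normal efflux. However, an abundant, working exporter can cause as much loss as the mutation, probably because a little reaches the plasma membrane. Healthy rosettes and Golgi puncta do not exclude this.

1. Make at least two native-promoter lines and confirm near-normal transcript levels. These decide the question, because wild-type efflux in them shows that the fusion works.
2. Load them with tracer for about two hours, alongside wild type, mutant and 35S lines. Wash cold and transfer to unlabeled phosphate. Calculate medium counts / (medium + tissue counts), which allows for unequal loading.
3. Measure sulfate release too, since general leakage should also raise it.
4. Image both kinds of line at identical settings with an outline stain, because a faint rim is easily overlooked.
5. Compare 100 micromolar brefeldin A with solvent to probe secretion. Surface efflux should be less sensitive, although this is untested and the drug disturbs other trafficking.
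6. Separately, overexpress the fusion in wild-type leaves against empty vector. A rise there cannot be failed complementation.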